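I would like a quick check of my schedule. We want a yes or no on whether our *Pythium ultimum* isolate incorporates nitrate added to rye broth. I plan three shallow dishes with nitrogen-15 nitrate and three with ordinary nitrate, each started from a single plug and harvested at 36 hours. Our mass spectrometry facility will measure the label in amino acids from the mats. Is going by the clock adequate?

It is adequate for this question. Harvest stage becomes a problem when you compare metabolism across species. Mats in shallow rye broth run through the free amino acids while still growing, and *Phytophthora infestans* and *Phytophthora mirabilis* incorporate far more nitrate in older, depleted cultures. A comparison involving them would call for measuring the spent broth of every culture.

You are asking only whether *Py. ultimum* incorporates nitrate, and it does so at similar rates in early and depleted cultures. Any harvest at one to two days will serve, with no broth assay.

Prepare all six dishes from the same batch, with equal nitrate concentrations. At harvest, rinse the mats well to remove adhering medium, blot them and freeze them. Ask the facility to compare the heavy-isotope fraction of each amino acid between labeled and unlabeled mats, and count consistent enrichment above the unlabeled background as a yes. Keep your 36-hour harvest.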